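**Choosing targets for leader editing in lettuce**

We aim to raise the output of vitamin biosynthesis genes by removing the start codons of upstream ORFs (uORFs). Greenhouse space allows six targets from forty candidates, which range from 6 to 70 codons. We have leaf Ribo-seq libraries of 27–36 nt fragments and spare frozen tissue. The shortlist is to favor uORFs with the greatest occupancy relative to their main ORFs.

Ribo-seq reads are the RNA that ribosomes shield from nuclease: about 28–36 nt with the A-site filled, and 21–25 nt with it vacant, even in cycloheximide. Our libraries omit the second class, which can be enriched near starts. The shortest uORFs may therefore rank too low.

1. **Prepare 20–38 nt libraries from the spare tissue.** This matters most, because no universal factor replaces missing reads.
2. **Validate the short class.** Look for periodicity and, at stops, 5′ ends shared with long reads, because debris can be equally small.
3. **Normalize each class separately and inspect starts, early codons and stops.** Enrichment is supported mainly by one lab, with mixed findings elsewhere, so lettuce needs its own check.
4. **Rank by combined reads per codon, uORF over main ORF.** Compare this with the long-only ranking, since candidates may shift unequally or hardly at all.
5. **Examine 50–75 nt disome fragments from a mild digest separately.** Ribosomes queued at uORF stops escape monosome counts.
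6. **Test the finalists with reporters.** Occupancy alone does not prove repression.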